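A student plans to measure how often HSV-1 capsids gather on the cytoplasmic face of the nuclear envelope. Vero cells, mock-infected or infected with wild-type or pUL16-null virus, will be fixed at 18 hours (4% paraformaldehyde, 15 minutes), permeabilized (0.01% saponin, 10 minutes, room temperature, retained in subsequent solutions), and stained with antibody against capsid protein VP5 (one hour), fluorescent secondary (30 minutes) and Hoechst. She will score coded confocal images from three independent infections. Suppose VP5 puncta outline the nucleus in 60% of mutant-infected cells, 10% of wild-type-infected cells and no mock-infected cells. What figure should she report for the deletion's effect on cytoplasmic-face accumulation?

Confocal imaging cannot resolve which side of the nuclear envelope a capsid occupies, so the assignment rests on antibody access. Selective saponin permeabilization was developed for cultured mammalian cells and relies on a cholesterol-rich plasma membrane surrounding an intact, cholesterol-poor nuclear envelope. Vero cells have that contrast. HSV-1 remodels the lamina and buds through the nuclear membranes, but this does not normally open the nucleus to antibodies.

Fixation, infection or continued saponin exposure could nevertheless make some nuclei leaky, exposing capsids at the inner face. To explain the result, this would have to affect roughly half the mutant-infected cells, which is unlikely with only 0.01% saponin and short incubations. It would also be conspicuous. At 18 hours, nuclei contain abundant VP5, so antibody entry should label the nuclear interior as well, whereas the described pattern is an outline. Parallel Triton-permeabilized cells would show that contrast directly.

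Infected cells also carry the viral Fc receptor gE/gI, for which mock cells provide no control. However, it binds mouse IgG poorly, is encoded by both viruses, and with rabbit antibodies would tend to give Golgi-region and surface staining. It is a poor explanation for discrete puncta encircling mainly mutant nuclei.

She should report an increase of 50 percentage points in cells showing cytoplasmic-face capsid accumulation at 18 hours, from 10% with wild-type virus to 60% with the pUL16 deletion. This is a sixfold increase in the proportion of cells showing the pattern.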